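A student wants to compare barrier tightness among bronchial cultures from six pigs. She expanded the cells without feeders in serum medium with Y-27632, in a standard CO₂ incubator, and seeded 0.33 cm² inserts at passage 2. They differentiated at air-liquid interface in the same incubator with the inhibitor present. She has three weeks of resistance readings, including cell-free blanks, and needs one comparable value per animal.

Each reading arises from current crossing the cell layer, membrane and fluid in series. Their resistances add, so sample ohms equal layer ohms plus blank ohms. A larger layer offers more parallel paths, making its resistance inversely proportional to area. The quantity that characterizes the epithelium is therefore (sample ohms − blank ohms) × area.

Could culture history dominate that quantity? It can after roughly 30 feeder-free passages at ambient oxygen, when healthy-looking pig airway cells almost always detach during differentiation and the layer term collapses. Such long expansions call for 2% O₂ from isolation, followed by differentiation at ambient oxygen with Y-27632 retained.

These inserts, however, were seeded at passage 2 and kept with the inhibitor. Under those conditions, expansion oxygen matters little, so the ordinary calculation applies and nothing needs regrowing.

She should subtract the blank from each reading, multiply by 0.33 cm², and average each animal's inserts on the same day of differentiation. She can then report six values in Ω·cm², each with its spread among inserts.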